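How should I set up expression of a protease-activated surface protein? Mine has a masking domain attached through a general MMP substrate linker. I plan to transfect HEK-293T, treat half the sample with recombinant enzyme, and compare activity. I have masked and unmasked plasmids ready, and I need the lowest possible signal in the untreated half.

The usual approach is to assume that 293T makes little protease and add an inhibitor as insurance, but that assumption is wrong. These cells express MMP-2, MMP-11 and membrane-anchored MMP-15, -16 and -17. Your untreated sample could be nearly as active as the unmasked one. Marimastat lowers this background but leaves some behind, whereas deleting all five genes can remove it.

1. Build a version with a length-matched linker for 3C protease, which the cells lack. If only the MMP version is active without enzyme, suspect the host. If both are, improve the mask. If leak is already acceptable, you need no knockout.

2. For complete masking, obtain the five-gene knockout or make it. Electroporate Cas9 with three guides per gene, sort single cells, and sequence every locus in each candidate. Budget at least several weeks.

3. Check that the clone makes unmasked protein as well as its parent does. Use knockout cells in any cell-based readout too.

4. Transfect at about 70% confluence, switch to Opti-MEM at 24 hours, and harvest at 48 hours.

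5. Normalize to expression and compute leak = (undigested − mock)/(unmasked − mock). It should match the 3C version, while digestion should give roughly the unmasked signal.

6. Tag the mask and run a western blot, probing for the protein as well. A lower, untagged band before digestion reveals premature cutting.

If you cannot wait, titrate marimastat from transfection onward, take the lowest nontoxic dose at which background plateaus, and wash it out just before a short digestion. Expect partial masking, and don't assume GM6001 does better.

Support for this is limited, and it is unknown whether all five deletions are needed. Other labs report mixed results, so let steps 5 and 6 decide for your construct.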